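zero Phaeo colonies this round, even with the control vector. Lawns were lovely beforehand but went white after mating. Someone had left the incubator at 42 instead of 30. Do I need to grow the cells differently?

No, keep growing them the same way. The 42°C mating almost certainly killed them: Phaeo can't tolerate that heat, which explains both the bleaching and the failed control.

- Start fresh lawns from unheated stock, as the white cells are unlikely to recover.
- Mate for 90 minutes in the dark at 30°C. Check the shelf with a separate thermometer and label the dial.
- Recover for two days in the light at 18 to 20°C before selecting.
- Include the control vector and a no-donor plate. Both should stay brown through recovery.

If both bleach again, check the medium and try mating at room temperature, accepting possibly fewer colonies. If they stay brown but the control gives nothing after two to three weeks, check the donor and selection plates.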